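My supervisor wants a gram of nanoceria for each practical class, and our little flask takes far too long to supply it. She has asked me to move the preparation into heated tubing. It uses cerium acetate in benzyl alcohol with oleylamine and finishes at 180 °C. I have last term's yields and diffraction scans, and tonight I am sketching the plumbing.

A single feed would clog, so I will tee in water before the heaters, at 1.5 mL/min against 2 mL/min of precursor, and deliberately let it boil. The vapor probably propels the reacting droplets and clears the channel. Back pressure could cancel that effect, so my outlet stays open, fastened in a vented flask behind the hood shield. I can hope for around twenty times a small flask's production rate, with uniform single crystals of the familiar shape but greater size. I will confirm that by weighing and microscopy.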